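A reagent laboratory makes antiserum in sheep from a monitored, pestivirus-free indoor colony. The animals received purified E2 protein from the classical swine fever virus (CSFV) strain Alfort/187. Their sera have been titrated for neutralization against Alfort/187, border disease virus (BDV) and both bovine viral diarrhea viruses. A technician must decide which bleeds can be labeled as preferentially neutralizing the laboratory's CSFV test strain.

Use the existing panel and apply the ordinary fourfold rule.

**Question 1. When would this panel be misleading?**

It can mislead when sheep have met an unidentified field virus. Antibodies to a CSFV-related ovine pestivirus may barely neutralize genotype 1 strains such as Alfort/187, letting BDV rank first. Revealing the relationship then takes genotype 2 CSFV, and ideally the ovine virus, in the initial test.

**Question 2. Which fact removes that concern here?**

The only pestivirus antigen these sheep received was E2 from Alfort/187 itself. The test strain matches the immunogen, and the label concerns that same strain, so antigenic differences within CSFV cannot hide the relevant response.

**Question 3. How should the technician decide?**

The technician should confirm that the controls passed and endpoints were reached, then divide each bleed's reciprocal Alfort/187 titer by its highest titer against the other viruses. Bleeds with a ratio of four or more qualify. The label should name Alfort/187, since activity against other CSFV strains was not measured.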